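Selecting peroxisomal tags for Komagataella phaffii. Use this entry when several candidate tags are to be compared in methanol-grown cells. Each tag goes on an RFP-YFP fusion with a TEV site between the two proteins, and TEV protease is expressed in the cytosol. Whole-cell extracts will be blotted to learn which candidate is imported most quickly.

Normally the strongest uncut band would win, but in S. cerevisiae, tags that imaging separates can look equally cleaved. The evidence is one reporter's unmeasured bands, and Komagataella may behave differently.

1. Grow known fast and slow tags at zero, intermediate and high protease, to test this locally.
2. Split cultures between confocal imaging and a rapidly quenched, quantitative blot, so the readouts are comparable.
3. Calculate peroxisomal over cytosolic RFP brightness, since early cutting strands RFP outside.
4. Use the blot if its uncleaved fraction tracks that ratio. Otherwise rank by imaging, confirming with a protease-free assay.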